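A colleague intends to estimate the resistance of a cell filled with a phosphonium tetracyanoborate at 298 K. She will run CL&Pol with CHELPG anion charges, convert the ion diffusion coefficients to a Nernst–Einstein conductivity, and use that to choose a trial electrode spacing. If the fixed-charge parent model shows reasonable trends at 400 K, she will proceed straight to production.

This plan would inflate the Nernst–Einstein resistance severalfold. In the polarizable liquid at 298 K, CHELPG anions tend to aggregate, and both ions diffuse far too slowly. Her conductivity is proportional to the summed diffusion coefficients, so the shortfall passes straight through. Reasonable behavior in a hot, nonpolarizable model cannot vouch for these charges.

She should put atomic dipole moment corrected Hirshfeld (ADCH) charges on the anion and scale only the cation–anion Lennard-Jones well depths, which recovers experimental density and diffusion. Approve the calculation with those two settings.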